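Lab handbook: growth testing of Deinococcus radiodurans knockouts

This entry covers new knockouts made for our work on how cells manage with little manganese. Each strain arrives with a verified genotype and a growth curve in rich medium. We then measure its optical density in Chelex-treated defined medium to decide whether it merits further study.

Withhold iron and zinc along with manganese, since even 1 µM iron may make a sensitive knockout appear healthy.

1. Preculture in this base to reduce stored metals, confirming that wild type grows measurably.
2. Dilute 1:100 into base alone, each metal separately at 1 µM, and all three, to reveal which metals rescue.
3. Keep knockouts that lag wild type before the plateau and recover with manganese. Additional rescue by iron does not disqualify them.
4. Check that calprotectin reproduces the defect while its variant lacking manganese binding does not, because the base alone cannot establish specificity.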